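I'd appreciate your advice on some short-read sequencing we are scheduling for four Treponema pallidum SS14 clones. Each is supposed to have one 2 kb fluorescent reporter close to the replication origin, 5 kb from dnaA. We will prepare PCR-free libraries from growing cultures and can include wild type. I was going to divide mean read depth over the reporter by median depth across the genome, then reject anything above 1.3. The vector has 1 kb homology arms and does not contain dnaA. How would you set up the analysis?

Check depth around the insertion site in wild type before applying that cutoff. In SS14, droplet digital PCR reads a single copy there about one-third to two-thirds high against the distant gene tp0574. That may well reflect partly replicated chromosomes, but the droplet result does not establish a bias in sequencing. If the extra DNA is real, your genome-wide denominator could push correct clones past 1.3.

Harvest replicate wild-type cultures like the clones, and prepare their libraries identically. In every sample, divide depth over unique sequence within roughly 10 kb of the site by the genome median. Exclude the homology arms and anything else in the vector.

If those ratios are near 1 in both wild type and clones, keep your denominator for these conditions. Otherwise, first try reporter depth divided by that neighboring depth. Do not import a correction factor from droplet PCR.

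Replace 1.3 with the range obtained for a 2 kb window at the native site in wild type, normalized the same way. Search for backbone reads and confirm the structure by whole-locus PCR. Keep clones that fit the range and pass both tests.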